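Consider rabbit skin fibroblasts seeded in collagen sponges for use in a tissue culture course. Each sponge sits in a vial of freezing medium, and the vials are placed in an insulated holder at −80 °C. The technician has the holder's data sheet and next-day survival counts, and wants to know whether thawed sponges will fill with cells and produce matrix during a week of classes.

Heat escapes through thermal resistance R from heat capacity C. Ignoring ice formation, the cooling rate at T °C is (T + 80)/(RC). Integrating from −10 to −40 °C gives a time of 0.56RC, ideally 30 minutes. Construction and load determine RC, so nominal 1 °C/min holders can differ about threefold. Therefore, log a dummy vial under the real load first.

Next-day counts register only cells already dead. Check again at 96 hours against unfrozen sponges for later deaths, halted proliferation and diminished procollagen secretion. Evidence from hydrogels is sparse, and this checks whether sponges behave similarly.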